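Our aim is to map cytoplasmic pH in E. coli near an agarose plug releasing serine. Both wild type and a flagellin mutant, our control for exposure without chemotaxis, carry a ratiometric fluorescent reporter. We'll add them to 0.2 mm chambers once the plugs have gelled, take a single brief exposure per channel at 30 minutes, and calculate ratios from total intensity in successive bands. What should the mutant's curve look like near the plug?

Photobleaching is the usual fear with ratios, but one brief exposure per channel makes it a minor concern.

More important is that you will calculate a property of cells in places they can reach only by drifting. Liquid bordering a solid may sit undisturbed through loading and stay unoccupied long afterwards. A camera still records intensities there, so an empty region still yields a ratio.

As you approach the plug, the mutant's curve may therefore slide towards the background ratio or turn noisy. Whether that looks acidic or alkaline depends on your optics, but it could pass for a physiological difference between strains.

Expect few or no mutant cells beside the gel, and a plateau of density beyond. The likely reason is a stagnant layer that only swimmers cross promptly. Since absent cells cannot be a control, use a swimming mutant lacking Tsr, the serine receptor, together with wild type around buffer-only plugs. Count cells as well as intensity in bands of 10 µm or less from the true gel edge, discard bands with too few cells, and compare pH near the source only among swimmers.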